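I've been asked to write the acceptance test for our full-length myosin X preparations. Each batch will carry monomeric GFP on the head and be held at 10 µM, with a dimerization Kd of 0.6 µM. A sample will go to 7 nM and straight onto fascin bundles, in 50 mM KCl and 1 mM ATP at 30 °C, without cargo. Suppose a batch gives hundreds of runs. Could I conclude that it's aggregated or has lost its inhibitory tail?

That inference compares a just-diluted sample with what a settled one should do. But a system that has been abruptly shifted keeps some of its former state until its reactions catch up. To know whether they have, I need a rate, and all I have is an affinity. Borrowing a typical on-rate would only disguise a guess.

The former state here is a stock with 84% of its chains paired. The settled state has 2%. Early on, I might have as much as forty times the calculated number of dimers, and even with autoinhibition, an active minority could give many runs. If I make stillness the standard for healthy protein, I'll throw away good batches.

So I couldn't conclude either thing. Intact myosin X, freshly diluted from well above its Kd, gives abundant runs with no cargo and nothing added to hold it together. Surviving stock dimers are probably responsible, although that hasn't been shown directly.

I'll write the test to expect movement, at around 660 nm/s over 2 µm, and judge damage separately by gel and spot brightness. Every batch will stay at 10 µM until its chamber is ready, then be diluted to 7 nM, loaded at once, and filmed at 5–10 frames per second after a fixed, short delay.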